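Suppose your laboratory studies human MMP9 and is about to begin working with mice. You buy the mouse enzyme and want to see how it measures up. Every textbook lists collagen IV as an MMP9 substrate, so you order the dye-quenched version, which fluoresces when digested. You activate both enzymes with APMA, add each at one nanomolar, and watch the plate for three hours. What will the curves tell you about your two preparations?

Expect the human curve to rise and the mouse curve to lie along the blank. You will be tempted to call the mouse enzyme dead. But look at the substrate label: you bought human collagen. These enzymes are only about 75 percent identical, and under these conditions the mouse one reportedly shows no digestion of that reagent, although it cuts gelatin and a fluorogenic peptide.

So give them something they both cut. With a sensitive quenched peptide at 20 micromolar, start near 0.06 nanomolar human enzyme and 0.15 nanomolar mouse enzyme. Those are just convenient starting points. Make dilutions, find where initial rate is proportional to enzyme, take away the blank slope, and divide by concentration. Now you have numbers you can compare.

If the mouse enzyme works there, and the human enzyme digests your collagen, you have narrowed the failure to one combination. Do check this yourselves, because the published support is slight and the mechanism is unknown. It tells you nothing about what MMP9 does to basement membranes inside a living mouse.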